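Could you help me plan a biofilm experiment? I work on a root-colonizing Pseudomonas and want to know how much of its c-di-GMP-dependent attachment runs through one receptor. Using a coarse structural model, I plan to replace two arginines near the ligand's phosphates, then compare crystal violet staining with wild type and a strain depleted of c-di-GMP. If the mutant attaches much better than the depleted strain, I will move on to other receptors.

Most people would stain the arginine mutant first, but one mild allele can hide an important site. At E. coli polymerase's ppGpp Site 1, the established mutant, which perhaps retains binding, tolerates DNA damage far better than a guanine-pocket mutant.

Purify your mutant and wild-type receptors and titrate both against labeled c-di-GMP, remembering that a titration short of saturation can miss weak binding. If the mutant still binds, try replacing the residues that recognize the bases, then recheck binding and folding. Keep this receptor on your list until you have stained a confirmed binding-defective strain.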